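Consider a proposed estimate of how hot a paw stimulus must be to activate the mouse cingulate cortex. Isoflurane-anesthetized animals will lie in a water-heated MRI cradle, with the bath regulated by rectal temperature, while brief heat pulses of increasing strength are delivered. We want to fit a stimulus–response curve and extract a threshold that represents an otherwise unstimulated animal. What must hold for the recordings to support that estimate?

The threshold presupposes no other noxious input. Steady rectal temperature shows only that heat gained equals heat lost. In a plausible but unconfirmed model, the floor supplies net loss Q through contact area A with transfer coefficient h:

T_floor − T_core ≈ Q/(hA).

Small A then demands a hot floor. Whatever the explanation, belly contact can reach 45 °C with normal rectal readings, which might shift your threshold. Warmer air reduces Q, and suspension removes floor contact.

Therefore, measure over the pipes with probes calibrated in the magnet. If any site reaches about 40 °C, collect the curve on a grid in 36.0 °C chamber air, holding rectum, back and belly at 36.3 ± 0.5 °C.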